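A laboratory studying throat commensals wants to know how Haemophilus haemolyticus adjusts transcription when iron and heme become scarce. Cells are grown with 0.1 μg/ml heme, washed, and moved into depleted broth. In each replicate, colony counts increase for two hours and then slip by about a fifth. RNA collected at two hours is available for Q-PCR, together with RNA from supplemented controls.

A quick fold change from these samples could mistake erratic RNA for regulation. The reason follows from how each measurement arises.

Washed cells that cannot make heme depend on what they carried over. If each starts with a reserve H, then after n doublings the average is at most H/2ⁿ. Reserves are thus already diluted when numbers peak. Plating supplies fresh heme, so a struggling cell may still form a colony, whereas extraction captures its condition at harvest. Counts can therefore lag behind RNA failure, and even a small subsequent loss calls the peak sample into question.

It follows that the quantity to raise is H. Test richer seeds, including 2 μg/ml heme, and count every 30 minutes until well past harvest. Compare total RNA and target yields among independent cultures at every sampling time. Adopt the lowest concentration giving sustained viability, reproducible RNA and clear regulation.

This mechanism is probable but unproven, and it cannot predict Ct scatter. The 2 μg/ml figure comes from H. influenzae, so these checks must establish whether it suits this species.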